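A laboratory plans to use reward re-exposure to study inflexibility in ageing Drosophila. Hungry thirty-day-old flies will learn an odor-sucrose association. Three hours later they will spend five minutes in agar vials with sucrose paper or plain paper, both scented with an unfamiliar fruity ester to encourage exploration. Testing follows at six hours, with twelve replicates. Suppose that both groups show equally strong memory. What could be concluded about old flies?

The treatment is meant to be a reward met by itself, but it actually delivers a reward in the company of a new cue. What accompanies a reward can change its effect on an existing memory. A failure to respond therefore says something special about the animals only if the same arrangement would work in ordinary ones.

Here the added cue is the ester, and pairing sucrose with a novel odor protects the original memory in the standard fly assay. Equal scores would thus be expected without any contribution from age. Scenting the control paper does not help, because it balances the odor's own effects while leaving it free to block the effect of the sugar. One could conclude that old flies learn and retain the association, but nothing about inflexibility.

To weaken the memory, sucrose should be offered in a housing-type agar vial with no added odor. Moving to the T-maze for its clean airflow would be no solution, as exposure there also spares the memory. This requirement is unexplained, and is not a question of matching or avoiding the training context: vials work after either maze or vial training.

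The laboratory should omit the ester, keep the five-minute exposure in 25 ml vials with 3 ml of 1% agar, and run young flies in parallel. An age claim would need a clear drop in young flies and a reliably smaller one in old flies, both in unscented vials.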